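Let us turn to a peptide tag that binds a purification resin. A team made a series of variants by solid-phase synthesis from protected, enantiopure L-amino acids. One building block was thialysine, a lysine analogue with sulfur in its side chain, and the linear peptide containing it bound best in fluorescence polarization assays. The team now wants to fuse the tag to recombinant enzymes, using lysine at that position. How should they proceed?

Whenever you replace a mimic with the real amino acid, ask how the mimic got there. This very side chain can be made by adding cysteamine to dehydroalanine within a protein. On that route the alpha carbon becomes planar and is then protonated from either face, giving two epimers. The surrounding loop may also settle differently. An advantage found in such material cannot be assumed to survive a change to a lysine codon.

Our team, however, coupled a ready-made L building block into a linear peptide. Its configuration was fixed in the bottle, and no folded loop went through elimination and addition. The backbone they tested has the handedness that a ribosome will give them.

What remains is an everyday conservative substitution, with a methylene replacing sulfur and a somewhat more basic amine. Lysine is the sensible choice. They should clone the tag, express one fusion, and confirm that it binds and elutes from the resin, as they would with any new tag. Then they can use it on their other enzymes.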